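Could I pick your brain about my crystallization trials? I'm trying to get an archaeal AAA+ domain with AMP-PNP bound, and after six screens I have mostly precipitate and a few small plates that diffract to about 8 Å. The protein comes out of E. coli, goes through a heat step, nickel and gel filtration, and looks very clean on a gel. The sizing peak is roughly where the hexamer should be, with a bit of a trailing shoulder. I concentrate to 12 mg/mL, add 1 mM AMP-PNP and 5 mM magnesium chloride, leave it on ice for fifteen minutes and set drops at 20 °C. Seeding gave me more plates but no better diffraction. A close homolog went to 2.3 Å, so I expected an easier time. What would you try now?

I'd check what nucleotide is already bound. AAA+ domains often carry ADP from E. coli, even through a heat step, so your brief incubation may leave mixed rings that pack badly. An A260/A280 above about 0.7 is suggestive. To confirm, denature an aliquot with cold perchloric acid, spin, neutralize and run the supernatant on HPLC against standards.

If ADP is there, dialyze against EDTA, then restore magnesium and treat with apyrase, removing it by gel filtration. If the empty protein precipitates, exchange using alkaline phosphatase with excess AMP-PNP present. Load with 5 mM fresh AMP-PNP and 10 mM magnesium chloride, warm to 50 °C for ten minutes and spin.

The shoulder makes hexamer dissociation my second suspect. Compare sizing runs with and without nucleotide, and keep only the peak center. Then rescreen at 4 and 8 mg/mL, at 4 and 20 °C, seeding your plates into fresh screens to find another crystal form. Set up ADP and ADP with beryllium or aluminum fluoride alongside, since AMP-PNP is sometimes a poor mimic.

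Also shoot one existing plate at room temperature. If it diffracts much better, work on cryoprotection.

Failing that, remove the tag, match the homolog's construct boundaries and try a Walker B glutamate-to-glutamine mutant with ATP.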